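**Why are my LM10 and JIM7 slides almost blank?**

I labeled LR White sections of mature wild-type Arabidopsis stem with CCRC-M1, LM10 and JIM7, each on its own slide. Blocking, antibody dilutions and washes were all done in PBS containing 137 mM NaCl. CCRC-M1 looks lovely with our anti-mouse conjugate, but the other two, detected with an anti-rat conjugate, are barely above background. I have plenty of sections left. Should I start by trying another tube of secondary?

**Best answer**

CCRC antibodies come from mouse and LM and JIM antibodies from rat, so anything that selectively weakens the latter group looks like a failed anti-rat secondary. The 500 mM NaCl buffer common in CCRC protocols can do this, according to limited practical experience. With that buffer, you would first try washes and secondary dilution at 100 mM. Your slides were in 137 mM throughout, however, so that cause is absent. Keep your PBS and test the secondary, as you suggest.

1. Confirm that the conjugate recognizes the immunoglobulin classes of your primaries, and that your excitation and emission settings suit its dye.
2. Take adjacent sections from the same block. Mature wild-type stem is a useful positive tissue, since LM10 should label xylem and fibers and JIM7 should label primary walls. Add a block that has labeled well before, if you have one.
3. Block and apply each rat primary as usual, on replicate sections.
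4. Wash in PBS, then give half the sections your current secondary and half an anti-rat secondary known to work, ideally with the same dye.
5. Include a no-primary control for each secondary, because lignified walls fluoresce on their own.
6. Wash, mount and image the sections together, holding times and exposure constant.

If the other secondary restores specific labeling, replace your tube. If the positive tissue stays faint with both, check the storage and dilution of the primaries and try fresh aliquots. If the previously successful block is bright while your new one stays faint, the reagents work, and you should look at specimen preparation and epitope accessibility.

Two different primaries have failed together while sharing one secondary, so that tube is the sensible first suspect.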